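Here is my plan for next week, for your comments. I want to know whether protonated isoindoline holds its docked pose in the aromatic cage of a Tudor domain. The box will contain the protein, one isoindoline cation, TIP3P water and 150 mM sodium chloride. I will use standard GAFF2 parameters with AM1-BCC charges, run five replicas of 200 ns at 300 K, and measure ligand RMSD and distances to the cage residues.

The standard parameters are the right starting choice here. This molecule does have a mixing problem when it is used as a cosolvent: at about 1 M with this force field, many copies started in a layer around a protein fail to spread evenly. They probably stack on one another, though the layer might simply break up slowly. Both explanations need multiple copies, and your box contains one. There is therefore no reason to run a mixing test or add repulsion between probes.

Go ahead as follows.

1. Prepare the protein and assign protonation states, paying particular attention to acidic residues and histidines near the cage.
2. Generate the GAFF2 and AM1-BCC parameters. Confirm that the ligand's charges sum to +1 and that no bonded terms are missing.
3. Solvate the docked complex, neutralise it and add the salt. Leave enough water to keep the protein well away from its periodic images.
4. Minimise, then heat to 300 K with restraints on the protein and ligand heavy atoms. Equilibrate the density and release the restraints gradually, so that initial clashes do not dislodge the ligand.
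5. Run the five unrestrained replicas with independent starting velocities.
6. Reimage each trajectory and align it on the protein. Calculate ligand RMSD without refitting the ligand, allowing for its symmetry so that an equivalent flipped pose is not counted as a new one.
7. Measure the distances from the charged nitrogen to the centres of the cage rings, and inspect frames where those distances change sharply. Contacts between the ligand and these rings are part of the binding you want to observe.
8. Report the time spent in the docked pose for each replica, along with any alternative poses or departures.

The plan is approved with the ligand unmodified.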